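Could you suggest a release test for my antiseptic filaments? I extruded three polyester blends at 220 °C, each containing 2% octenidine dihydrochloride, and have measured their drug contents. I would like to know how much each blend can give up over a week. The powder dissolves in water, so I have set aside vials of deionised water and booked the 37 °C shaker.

Octenidine processed near 220 °C can become poorly water-soluble while staying antimicrobial, so release curves may reflect the medium's limits. A blend could release almost nothing into water yet nearly everything into surfactant.

Start with 2 wt% Tween 20. Give some powder your extrusion heat treatment, measure its solubility in that medium at 37 °C, and use a volume of at least 3 × drug load / heated-drug solubility. Evidence is limited, so keep your water vials for comparison. Include simulated wound fluid too, because surfactant probably overstates delivery to tissue.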